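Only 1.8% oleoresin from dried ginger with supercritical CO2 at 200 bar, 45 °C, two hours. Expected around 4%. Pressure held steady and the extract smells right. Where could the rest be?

Most likely it is still in the ginger. At 200 bar and 45 °C, CO2 readily removes the volatile oil, which explains the right smell, but gingerols and heavier resin dissolve less readily. A thin, pale extract would support this. Try 300 bar at 45 to 50 °C, with ginger ground to about 0.3 to 0.5 mm. Check the flow too, because steady pressure doesn't tell you how much solvent has passed. Around 30 g of CO2 per gram of ginger is a reasonable starting point. Extra time alone may or may not help, since yield under mild conditions can keep rising or level off low. Before relying on it, extend one 200 bar run to four hours and weigh the late fractions separately.

The next place to look is the outlet. Sticky resin drops out as pressure falls and coats the valve, tubing and separator, which can cost much of a small batch. Before rerunning, depressurise, rinse these with ethanol, then evaporate and weigh the residue. If it is substantial, warm the valve and make that rinse routine. Keep the collector cold to retain volatiles.

Then inspect the spent bed. Coarse pieces suggest slow diffusion, while clumps or uneven colour suggest channelling. Aim for about 10% moisture or less and pack evenly, mixing in glass beads if the powder cakes. Regrind this spent material and extract it at 300 bar, weighing fractions every 30 minutes until they level off. A good second crop confirms incomplete extraction. If little emerges, try about 5% ethanol as cosolvent, provided your product allows it.

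Finally, this lot may never have held 4%, since variety, age and drying matter considerably. Extract about 10 g each of unused and spent ginger exhaustively with acetone or ethanol. These dissolve more than CO2 does, so expect some residue from both, but the difference estimates what your run removed. A difference near 4% of the feed points to collection losses, while a low yield from the unused ginger means you need a better lot. Check also that your expected figure was for neat CO2 and on the same dry weight basis.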